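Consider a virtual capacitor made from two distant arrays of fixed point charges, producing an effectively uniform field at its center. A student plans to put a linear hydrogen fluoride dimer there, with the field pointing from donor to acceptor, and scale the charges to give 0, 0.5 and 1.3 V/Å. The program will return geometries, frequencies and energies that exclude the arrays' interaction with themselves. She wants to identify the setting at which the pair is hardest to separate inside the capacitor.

Question 1. If the three hydrogen-bond lengths are almost equal, are the settings tied?

Answer. No. A uniform field has the same effect however it is generated. This dimer becomes more strongly bound past approximately 0.5 V/Å, yet keeps nearly the same length up to approximately 2 V/Å.

Question 2. Would a lower donor stretching frequency at the middle setting prove a stronger bond?

Answer. It would not. Around that field, the stretch red-shifts while binding scarcely changes, and even a lone aligned molecule shows a red shift. She should subtract the lone molecule's shift and use the remainder only to support the energies.

Question 3. What calculation settles the ranking?

Answer. She needs to optimize one aligned molecule between the same arrays at each setting, then compute D(F) = 2E_molecule(F) − E_pair(F). A reference molecule outside the capacitor would wrongly add its stabilization by the field to the bond. She should rank the settings by D and choose the largest, expecting it at 1.3 V/Å.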